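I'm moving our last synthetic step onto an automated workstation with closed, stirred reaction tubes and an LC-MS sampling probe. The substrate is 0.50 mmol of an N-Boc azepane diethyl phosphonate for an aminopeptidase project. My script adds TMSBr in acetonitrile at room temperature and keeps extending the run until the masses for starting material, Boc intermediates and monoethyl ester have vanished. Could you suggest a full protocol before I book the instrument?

A quick reading of that mass trace could report unfinished cleavage when your product is actually being alkylated. The monoester and the N-ethyl azepane both weigh 28 units more than the target. The latter can form from ethyl bromide released by the esters, so your script might prolong the very exposure that creates it. Running cool and without base is no guarantee, as there may be too little acid to tie up the amine.

The most useful change is to have 3-mercaptopropyl silica and triethylamine present together from the outset. The supported thiol consumes ethyl bromide, probably with assistance from the base. Dosing only triethylamine could encourage attack by your amine.

1. Load the dry silica by hand. Multiply 0.50 mmol by four equivalents and divide by the loading, which gives 1.6 g at 1.25 mmol/g.
2. Purge with nitrogen, then deliver the substrate, 2.0 mmol of triethylamine and sufficient dry acetonitrile to keep the solid moving.
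3. Program a slow addition of 4.0 mmol of TMSBr at 0 °C, followed by stirring at room temperature.
4. Sample with quenching until Boc and both esters are cleaved. Allow an extra TMSBr dose, since silica uses some up. If the heavier peak persists or grows afterwards, stop and identify it.
5. Filter, rinse with acetonitrile and remove the solvent. Give the residue an hour in aqueous methanol, and extract retained product from the silica with the same mixture.
6. Clear the triethylammonium salts by reversed-phase chromatography or ion exchange, and prepare the hydrochloride if dissolution is poor.
7. Record the proton spectrum only now, because those salts resemble N-ethyl. Expect N-ethyl methylene around 3.2 ppm and ester methylene around 3.9 ppm.

The approach rests on piperidine chemistry alone, and the quantities are reasoned estimates, so rehearse with a little substrate. Should alkylation remain, raise the thiol charge and cut the hold time.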